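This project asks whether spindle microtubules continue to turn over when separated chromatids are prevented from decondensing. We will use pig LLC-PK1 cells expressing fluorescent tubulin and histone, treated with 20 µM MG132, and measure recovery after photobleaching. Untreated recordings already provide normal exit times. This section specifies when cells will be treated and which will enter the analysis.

Timing will be calibrated first, because dosing at onset suits human U2OS and RPE1 cells but is roughly 30–60 minutes too late in Drosophila S2 cells. We will mark many metaphases, dose them together and calculate each cell's lead time as onset time minus addition time. Plotting outcome against lead time will locate any window of sustained separation and condensation between normal exit and metaphase arrest. If it lies near zero, we will dose individual cells at onset. Otherwise, we will dose cohorts and analyse arrested cells within that window.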